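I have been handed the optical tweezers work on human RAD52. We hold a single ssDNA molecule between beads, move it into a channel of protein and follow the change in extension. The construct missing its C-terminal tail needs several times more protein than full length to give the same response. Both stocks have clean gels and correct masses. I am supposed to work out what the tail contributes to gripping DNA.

Before crediting the tail, I need to know which rings enter that channel. Open and closed RAD52 rings look alike by gel, intact mass and CD. Closed ones can bind around tenfold more weakly and lack RPA stimulation, and trimming the C terminus can enrich them. My tethers could simply be reporting that shift.

Some labs see only closed rings, so I will check our own stocks by high-resolution cation exchange, where open rings elute first, and verify the peaks by electron microscopy. Then I will repeat the measurements with matching forms, ideally both open, at equal ring concentrations.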